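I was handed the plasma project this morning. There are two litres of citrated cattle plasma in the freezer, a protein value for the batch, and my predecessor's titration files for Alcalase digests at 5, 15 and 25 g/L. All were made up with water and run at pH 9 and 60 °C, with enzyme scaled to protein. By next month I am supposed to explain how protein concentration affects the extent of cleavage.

Watering down plasma changes protein, salts and anticoagulant together, so these files cannot separate their effects. Even my 5 g/L reference could fall short by roughly a third.

I need the small solutes out first. I'll dialyse half the batch in the cold room, using 14 kDa tubing and changing the distilled water until it holds around 1 µS/cm. That makes the old protein value useless, so I'll reassay before dosing anything. Then I'll run both halves at every loading and see whether dialysis raises cleavage and flattens any trend.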